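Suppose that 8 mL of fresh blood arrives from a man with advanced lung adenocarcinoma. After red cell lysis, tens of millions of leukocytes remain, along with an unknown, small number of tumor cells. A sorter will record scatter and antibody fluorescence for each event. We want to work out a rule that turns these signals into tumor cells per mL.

An antibody reports the protein on a cell, whichever cell made it. Leukocytes shed vesicles that can deliver CD45 to tumor cells, and some CD45-positive tumor cells also bear CD3, CD14 or CD16.

Pool CD3, CD14, CD16, CD19, CD20 and CD56 as a lineage signal, and measure CD45 separately. Live, nucleated, EpCAM-positive tumor cells then fall into three classes. Class A lacks both signals, class B has CD45 alone, and class C has lineage signal.

A CD45-negative gate captures essentially A. The omitted share might be around a third, but varies too widely to assume. Excluding by lineage restores B while still losing C. Yet accepting every lineage-positive, EpCAM-positive event would admit leukocytes and doublets. Those events must therefore be sorted separately, imaged and ideally tested for copy-number alterations absent from the patient's leukocytes. It follows that:

Tumor cells per mL = (A + B + verified C) / 8.

Report each term, with its background from 8 mL of healthy blood. Genomic support for B and C is thin, so examine B too. The sum omits clusters and EpCAM-negative cells.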